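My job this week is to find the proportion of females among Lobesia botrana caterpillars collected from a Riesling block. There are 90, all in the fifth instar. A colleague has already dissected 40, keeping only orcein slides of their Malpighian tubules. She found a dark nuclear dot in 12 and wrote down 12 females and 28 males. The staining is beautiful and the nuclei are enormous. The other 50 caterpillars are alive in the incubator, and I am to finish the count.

What does a missing dot tell me at this age? The dot consists of W chromosome copies, so I would expect bigger nuclei to show it better. In Lobesia botrana, however, it is clear in third instars and can be tiny or absent in highly polyploid fifth-instar nuclei. Beautiful staining does not make those 28 male.

The main thing is to sex the living 50 another way. I will look for testes or ovaries as I dissect, or rear them and sex the pupae.

On the existing slides, the 12 with a consistent dot stay female and the 28 become undetermined. The female fraction of that batch lies between 12/40 and (12 + 28)/40, or 30% to 100%. I cannot drop the undetermined animals, since they include all the males. Searching smaller nuclei might reveal more females, but that is untested, and negatives would stay undetermined. There is no standard correction for missed females either.

I will report the batches separately and base my estimate on the 50.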